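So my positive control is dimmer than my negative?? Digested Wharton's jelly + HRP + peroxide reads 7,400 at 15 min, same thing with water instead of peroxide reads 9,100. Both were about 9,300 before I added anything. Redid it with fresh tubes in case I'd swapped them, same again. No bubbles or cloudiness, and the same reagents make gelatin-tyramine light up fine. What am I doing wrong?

Probably nothing. HRP and peroxide together can lower a digest's native fluorescence, possibly by oxidation, and your water control misses that loss. Wharton's jelly is mostly collagen and hyaluronan, with little tyrosine to crosslink, so the loss can outweigh any dityrosine formed.

To check, read every few minutes at several peroxide doses, with and without HRP. Look for an early dip that needs HRP and deepens with more peroxide. Measure any later rise from the lowest point, and report the drop separately.

Also check that the digest is at pH 7.4 or so, since leftover acid suppresses dityrosine fluorescence. Then spike gelatin-tyramine into digest and buffer, and add HRP and peroxide. Similar rises mean the digest lacks substrate. A shortfall in digest much larger than the dip suggests inhibition or quenching, so dialyze or dilute it.

Use gelatin-tyramine as your positive control, and judge crosslinking by tube inversion or rheology. If the digest won't set, blend in hyaluronan-tyramine or couple tyramine to it.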